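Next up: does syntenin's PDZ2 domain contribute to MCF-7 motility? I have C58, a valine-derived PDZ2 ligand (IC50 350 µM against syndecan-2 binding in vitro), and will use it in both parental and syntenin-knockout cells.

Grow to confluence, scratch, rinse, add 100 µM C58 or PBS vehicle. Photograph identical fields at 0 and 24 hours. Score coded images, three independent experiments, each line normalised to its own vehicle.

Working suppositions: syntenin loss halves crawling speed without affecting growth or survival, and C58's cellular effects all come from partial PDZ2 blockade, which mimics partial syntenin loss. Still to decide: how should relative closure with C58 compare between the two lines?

Could 100 µM slow closure by killing cells? That would require off-target toxicity or a survival role for syntenin, and the suppositions exclude both. General toxicity would also show up in the knockout.

Parental cells have PDZ2 to block. Taking the IC50 at face value, inhibition is roughly 100/(100 + 350), or 22%. If complete loss halves speed, that suggests around 10% slowing, depending on uptake and intracellular competition, which three experiments may struggle to resolve.

Knockouts close more slowly at baseline, but normalisation removes that difference, and they have no target for C58.

Relative closure should be modestly reduced in parental cells, to very roughly 0.9, and remain about 1.0 in knockouts.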